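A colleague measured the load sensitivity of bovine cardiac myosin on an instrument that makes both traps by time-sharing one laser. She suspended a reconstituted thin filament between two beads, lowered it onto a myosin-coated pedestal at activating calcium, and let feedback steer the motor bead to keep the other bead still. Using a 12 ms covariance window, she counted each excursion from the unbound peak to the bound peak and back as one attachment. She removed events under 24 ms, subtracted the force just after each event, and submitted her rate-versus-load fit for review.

Records like these arise because a bound myosin ties the filament to the surface and suppresses the beads' shared motion, while feedback builds load on the motor bead. Shared motion can reappear for a few milliseconds although the head is still attached and loaded. Her detector can score that as release, even with its peak-to-peak requirement.

Each such error divides an attachment. The fitted rate becomes roughly the true rate plus the rate of false releases, which matters most for slow detachment at high load and flattens the curve. Early fragments also have a loaded baseline subtracted, pulling their forces toward zero. Her 24 ms filter repairs neither error.

She can keep the initial detection, provided she used the shortest window that resolves the states, fitted two Gaussians per roughly 30-second record, and refined the peak-to-peak boundaries at the threshold of minimum overlap.

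The essential revision is to restore the unfiltered list and examine the intervals between candidates. She should establish baseline force and its noise from long unbound periods close by. Wherever an interval is shorter than two windows (24 ms) and motor-bead force also fails to reach that baseline, the flanking candidates become one event. A short interval with a return to baseline represents rebinding and stays.

Only then should she apply the 24 ms dead time. For each surviving event, she should average force with 2 ms trimmed from both ends and subtract the baseline after the final release. A 4 ms wait is reasonable if force has settled on this instrument. The rate fit must allow for the dead time.

I would also ask for force overlays, the fraction merged, and fits with no merging and with other interval limits, because neither the spikes' frequency nor the best limit is established. Merges near zero load remain ambiguous, and a sluggish loop can disguise quick rebinding.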